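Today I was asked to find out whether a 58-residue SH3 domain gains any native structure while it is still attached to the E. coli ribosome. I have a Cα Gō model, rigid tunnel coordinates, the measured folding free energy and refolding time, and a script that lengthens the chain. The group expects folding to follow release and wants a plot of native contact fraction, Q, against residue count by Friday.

My main decision is how long to wait between residues. Late folding tempts me to rush, but the wait must also let the chain diffuse toward the exit. Otherwise residues may jam together and manufacture the very contacts I am looking for.

After tuning the contact energy to the measured stability, I will multiply the real time per residue by the ratio of simulated to experimental refolding times. If translation takes 50 ms per residue and my model folds 100,000 times faster than reality, that gives 500 ns. I will be wary if this is far shorter than a released chain's escape time.

The essential check is then 500 against 5,000 ns, with 40 independent runs apiece. Mean Q must agree within uncertainty at all lengths, or I slow down and retest. Any cheaper setting must pass too. Jamming is not firmly established, so if quick runs give higher Q, I will compare tunnel occupancy at matched lengths.

Should Q stay low, I will induce partial folding inside with stronger contacts and restore the calibrated energy. Prompt melting would point to real instability.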